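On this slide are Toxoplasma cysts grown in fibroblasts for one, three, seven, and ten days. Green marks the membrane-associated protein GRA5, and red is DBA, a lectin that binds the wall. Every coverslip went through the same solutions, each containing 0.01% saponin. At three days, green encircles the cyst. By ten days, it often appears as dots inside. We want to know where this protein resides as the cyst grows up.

It is tempting to say that it moves inward. But cysts change their response to detergent as they age, and saponin left in the buffers can erase the green border from something like half of the oldest ones. A constant protocol can create a trend.

So you grow three coverslips for each age. Fix them in 4% paraformaldehyde for ten minutes and quench with 0.1 M glycine. The first gets a single ten-minute pulse of 0.01% saponin. Wash it away, and allow no detergent in the block, antibodies, lectin, or washes. That is the step to remember, because it preserves the border.

The price is access, since pulsed cysts aged one to three days show no DBA. Your second coverslip therefore gets 0.01% saponin in blocking buffer for thirty minutes at room temperature, and throughout staining, which reveals walls on days two and three. The third gets 0.2% Triton X-100 in the same way. It reveals the day-one wall and is your extraction control, weakening GRA5 even in young cysts.

At the microscope, search by transmitted light and confirm with a bradyzoite marker, or you will overlook young pulsed cysts. For each age and treatment, divide cysts with a green border by all cysts imaged. Where red is visible, mask the widest plane, measure concentric one-pixel layers, subtract background, and scale each color to its maximum. Green peaking at or just outside red suggests wall or membrane, though confocal cannot cleanly separate them.

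A border that survives the pulse but not continuous detergent points to extraction. The dots may be displaced or newly reachable protein, so a dark pulsed interior does not establish absence. Nor do these treatments reliably expose granules within bradyzoites.

Finally, this rests on one cultured strain, with brain cysts and longer fixation untested. Proteins differ too, and GRA7 tolerates continuous saponin. Try your own target at both age extremes first.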